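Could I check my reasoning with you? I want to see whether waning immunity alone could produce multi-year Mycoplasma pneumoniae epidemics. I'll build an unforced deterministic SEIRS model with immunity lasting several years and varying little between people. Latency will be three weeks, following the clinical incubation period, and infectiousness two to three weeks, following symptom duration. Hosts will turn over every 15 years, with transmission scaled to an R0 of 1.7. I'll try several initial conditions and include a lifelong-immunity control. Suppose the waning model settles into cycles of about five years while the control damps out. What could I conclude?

The detail I notice is that immunity varies little between people. That makes it act like a delay: people infected in one epidemic become susceptible again together and fuel the next. With exponentially distributed waning, you would expect damped oscillations. Does that undermine your argument? I don't think so, because it is a stated assumption and you are asking what is possible. There is no forcing or noise to sustain the cycles, and the control shows that turnover alone doesn't do it. So you could conclude that waning immunity of fairly uniform duration is sufficient to generate roughly five-year epidemics at these parameter values, making it a credible candidate for the real mechanism.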